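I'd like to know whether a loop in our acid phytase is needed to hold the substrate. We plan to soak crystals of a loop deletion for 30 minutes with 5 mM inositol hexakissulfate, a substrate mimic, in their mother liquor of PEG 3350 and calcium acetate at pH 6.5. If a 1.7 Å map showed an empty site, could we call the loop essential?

Your test rests on one condition, picked for another purpose. Anything examined far from its own optimum can seem to lack an ability that it has. Indole, for instance, protects some bacteria from antibiotics, but a mutant needing a different dose looks unprotected at the standard one, and its gene is wrongly judged indispensable.

Your standard dose is pH 6.5. This mimic can be roughly a hundredfold weaker at pH 5.5 than at 3.0, so even intact enzyme may stay empty at a pH where substrate binds. You couldn't blame the loop.

Measure inhibition against pH for both deletion and wild type. Soak each at the most inhibitory pH tolerated, with strong buffer and nearly saturating ligand, perhaps 0.6 M glycine at pH 3.0 and 9 mM inhibitor. Keep these unchanged during cryoprotection, and interpret an empty site only beside a filled wild-type one.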